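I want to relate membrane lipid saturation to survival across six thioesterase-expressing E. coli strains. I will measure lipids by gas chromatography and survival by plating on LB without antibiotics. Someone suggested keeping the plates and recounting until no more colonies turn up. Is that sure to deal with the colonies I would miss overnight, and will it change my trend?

Yes, counting until the numbers settle captures the late colonies that an overnight reading misses. Whether it will reorder your strains or shift your trend is an open question.

Give the plates one night at 37°C, then keep them wrapped at room temperature. Recount on days two and five, and later if any total is still growing. Reported finishing times run from two nights to about five days, depending on the strain. A slow strain may survive far better than a quick one, or equally poorly. Plot saturation against survival calculated from the settled counts.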